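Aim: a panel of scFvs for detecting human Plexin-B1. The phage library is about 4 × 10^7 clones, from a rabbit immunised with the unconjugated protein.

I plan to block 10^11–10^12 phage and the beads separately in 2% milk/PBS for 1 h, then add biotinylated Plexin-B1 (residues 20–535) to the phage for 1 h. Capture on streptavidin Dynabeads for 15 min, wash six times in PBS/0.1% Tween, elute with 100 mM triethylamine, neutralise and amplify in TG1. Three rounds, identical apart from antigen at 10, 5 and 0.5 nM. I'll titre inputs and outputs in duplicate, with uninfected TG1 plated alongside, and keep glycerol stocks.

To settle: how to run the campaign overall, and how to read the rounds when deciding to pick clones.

If this campaign ended with rising titres, clean TG1 plates and no useful scFvs, the likeliest hidden step would be capture, since titres cannot distinguish antigen binders from phage that bind streptavidin or beads. Those would have to outcompete the specific clones over three rounds. Here the rabbit was immunised without a streptavidin carrier, so the library should be rich in affinity-matured Plexin-B1 binders and poor in streptavidin binders. With blocking and brief capture, a takeover is unlikely.

Biotin in milk could also impair capture, but 2% milk contributes roughly tens of picomoles per millilitre, against hundreds of picomoles of capacity in a typical bead aliquot. Little loss is expected with beads in excess.

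The campaign can run as planned and should yield specific binders. Compare output-to-input ratios, expecting enrichment by round two. A flat or lower recovery in round three need not mean failure, because antigen falls tenfold. Pick roughly 96 clones from each of rounds two and three, the former for diversity and the latter for affinity. Screen them by ELISA on Plexin-B1 and streptavidin alone, sequence the specific positives, and test distinct clones in the intended detection format.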